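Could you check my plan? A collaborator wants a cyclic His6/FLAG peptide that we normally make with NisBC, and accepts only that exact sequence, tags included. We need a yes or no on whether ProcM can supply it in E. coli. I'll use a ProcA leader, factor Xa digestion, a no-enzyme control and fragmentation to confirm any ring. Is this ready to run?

Yes, although a tagged molecule meeting a new enzyme does make me pause. Attachments can disrupt function, as when a tag silences a light-driven ion pump and makes a good protein seem inactive. Likewise, tags are part of a lanthipeptide substrate, and FLAG can prevent cyclization by ProcM where the more neutral HA allows it.

That misleads you only when the tagged peptide stands in for something else. Yours is the product itself. If FLAG blocks the reaction, "no" is the correct answer, and an HA version couldn't fill the order. Run it as written, compare resistance with the control, and report the result for this exact peptide.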